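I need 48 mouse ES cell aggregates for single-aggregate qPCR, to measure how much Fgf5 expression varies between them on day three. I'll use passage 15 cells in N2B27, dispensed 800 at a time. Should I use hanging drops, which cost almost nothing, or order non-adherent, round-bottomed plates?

You're measuring variation among things that assemble themselves, so any unevenness in assembly becomes part of your result. Two vessels that are interchangeable in one medium needn't be so in another, however accurately you fill them.

If each portion of 800 cells made several aggregates, you would be sampling unknown starting sizes, and could mistake effects of size for intrinsic variability in Fgf5. Picking the largest wouldn't restore a known cell number.

That is the risk with drops. In N2B27, at about 800–1,000 cells, they typically give multiple unequal aggregates, despite giving one in serum with LIF. The observation is qualitative and its cause hasn't been identified. In round-bottomed wells, cells in N2B27 coalesce into one.

Order the plates. Seed a counted, well-mixed suspension into about 60 wells to allow spares, check for a single aggregate in each at 48 hours, and leave them in their own wells until lysis.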